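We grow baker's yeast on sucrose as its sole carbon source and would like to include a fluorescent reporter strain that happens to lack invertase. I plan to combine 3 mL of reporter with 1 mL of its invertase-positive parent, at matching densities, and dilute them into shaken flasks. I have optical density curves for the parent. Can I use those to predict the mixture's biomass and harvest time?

The parent's curves cannot safely predict either. Only the parent pays for invertase, while both strains consume the released sugars, so the mixture could finish later or with a different yield.

1. Confirm that growth requires the enzyme. Inoculate washed reporter cells alone into your medium. If they grow well, look for directly usable carbon, which would make collapse unlikely.

2. Calculate the starting reporter fraction, f = DnVn / (DnVn + DpVp), where D is density, V is volume, n is the reporter and p is the parent. Yours is 0.75. If you later separate them with a permeable membrane, count both chambers. At equal densities, exchanging chambers with a threefold volume difference moves f between 0.25 and 0.75.

3. Vary ratio and sucrose together, which is your most informative step. Try f values of 0, 0.2, 0.5, 0.75 and 0.9 at low, usual and high sucrose, keeping total inoculum, flasks and shaking constant.

4. Follow every flask to its own plateau. Harvesting when the parent finishes could make a slow mixture look unproductive.

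5. Record total biomass and reporter relative fitness, its final fraction divided by its initial fraction. A value above one can accompany a very poor harvest.

6. Investigate stalled mixtures by growing the same number of parent cells in the same volume without reporter. This separates suppression from a small inoculum. Repeat the mixtures on glucose, where both should grow.

Results differ among organisms and laboratories. In Bacillus living on protein, about 80% non-producers can leave both strains without measurable growth, even across a membrane, whereas 20% allows rescue. Some fungal mixtures on sucrose can instead catch up in liquid or make more spores on agar than pure producers. Neither pattern establishes a threshold for your yeast, so set the ratio and harvest time from your own curves.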